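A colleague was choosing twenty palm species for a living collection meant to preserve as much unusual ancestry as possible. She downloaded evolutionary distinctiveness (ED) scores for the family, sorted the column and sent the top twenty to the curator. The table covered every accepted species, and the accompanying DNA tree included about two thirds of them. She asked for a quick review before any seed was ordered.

The list is premature, because palms outside the tree received imputed scores. Tree-derived values can hold up despite gaps, but genus or family averages tend to run about 40% high, and sharing out relatives' ED runs a third to a half low. Even hybrids that average well can mislead. She should place the missing palms within their genera on many dated trees, recalculate ED and rank the medians. Otherwise, she needs independent evidence, such as divergence dates, before accepting or rejecting them. Findings vary between labs, so she should compare old and new palm scores.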